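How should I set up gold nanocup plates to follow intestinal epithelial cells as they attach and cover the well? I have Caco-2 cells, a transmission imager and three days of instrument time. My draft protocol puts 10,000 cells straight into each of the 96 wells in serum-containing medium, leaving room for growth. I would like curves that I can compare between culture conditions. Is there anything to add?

**Best answer:** A quick run that way could make healthy cells look like slow colonisers. The signal comes from cell material right against the sensor, and you would have too few cells, too weakly spread.

Make two changes. First, coat with polyethyleneimine (PEI), whose positive charge draws cells down. For Caco-2, it is a better starting choice than bare gold with serum, collagen IV or poly-L-lysine. Incubate 50 µL per well of sterile 100 µg/mL solution at 37°C for two hours, blanks included, and rinse twice with sterile water because unbound PEI harms cells. Second, use 20,000 cells in 100 µL, which gives a steadier signal than your planned number.

Take the baseline after coating, in warm matching medium without cells, since both affect refractive index. Capture frames at 15-minute intervals and subtract the mean cell-free background. Expect a plateau near 72 hours, and verify coverage with crystal violet.

Not every lab sees this benefit, so run uncoated wells alongside under each condition. Even 20,000 may not be your optimum.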